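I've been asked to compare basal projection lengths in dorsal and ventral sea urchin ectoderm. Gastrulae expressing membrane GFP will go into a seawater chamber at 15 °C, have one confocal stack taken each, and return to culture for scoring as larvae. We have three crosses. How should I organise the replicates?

Measuring anything so fine makes me think about preparation, since replication can't repair a systematic loss. Resin embedding, for instance, can inexplicably remove collagen peaks from muscle's X-ray pattern while leaving others. In these embryos, routine formaldehyde or methanol loses the very projections I want, along with most Ephrin signal, which is why staining them calls for 20 minutes in PIPES–EGTA–magnesium fixative.

But that loss requires chemical processing, and my embryos stay alive throughout. The ordinary design stands. I'll measure both regions in each embryo, average within each region, and take the paired difference. Then I'll summarise those differences by cross, treating the three crosses as my biological replicates.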